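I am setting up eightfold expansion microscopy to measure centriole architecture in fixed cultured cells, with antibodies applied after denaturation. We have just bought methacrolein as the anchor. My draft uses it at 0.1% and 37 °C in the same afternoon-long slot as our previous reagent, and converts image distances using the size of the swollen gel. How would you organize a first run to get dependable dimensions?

Cut that afternoon to 7–10 minutes, because no other change to your draft matters as much. Methacrolein has a narrow optimum, beyond which it probably overfixes compact assemblies. After a few hours, centrioles enlarge only about five times inside a gel that enlarges eight times, and your calculated sizes would be some 40% short. Even a 20-minute incubation takes off roughly 15%.

Have PBS ready before you add the reagent. When the time is up, aspirate and wash two or three times for 5 minutes each, and only then start gelation. Merging anchoring with gelation can leave tubulin staining patchy.

Use this first run as a calibration, since the timing is only thinly documented. Choose a marker whose native diameter is known independently, measure around 20 end-on centrioles at the same level, and calculate expanded diameter over native diameter. If the mean agrees with the gel factor, your conversion is sound. Otherwise, run 3, 7, 10 and 20 minutes side by side, tune denaturation afterwards, and keep whichever condition agrees best.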